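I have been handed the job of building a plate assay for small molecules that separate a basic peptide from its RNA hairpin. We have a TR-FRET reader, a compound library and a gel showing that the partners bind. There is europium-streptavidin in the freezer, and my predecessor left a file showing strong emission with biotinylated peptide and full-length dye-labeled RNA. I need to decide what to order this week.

What will a hit look like? It will be a well that dims, so I need evidence that this signal can fall. The old file does not provide that. In Tat-TAR assays, streptavidin detection can stay bright without the RNA's binding bulge and under a huge competitor excess. Moving biotin onto the RNA is no cure. My pair might behave differently, so I have to check.

I will order binding-site-deleted RNA and arginine-substituted peptide, each labeled and unlabeled, plus unlabeled wild-type partners. I also want an N-terminal FLAG peptide, europium anti-FLAG and a short 5′-Cy5 hairpin, since extra RNA can add signal unrelated to the site.

For each design, I will divide emission at 665 nm by emission at 615 nm. Labeled mutants should approach the no-peptide value. Wild-type competitors should lower the ratio, and mutant competitors should leave it alone.

Only a design that passes gets optimized, even if it is the faintest. Then I will require Z′ above 0.5 between uninhibited and competed wells before touching the library.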